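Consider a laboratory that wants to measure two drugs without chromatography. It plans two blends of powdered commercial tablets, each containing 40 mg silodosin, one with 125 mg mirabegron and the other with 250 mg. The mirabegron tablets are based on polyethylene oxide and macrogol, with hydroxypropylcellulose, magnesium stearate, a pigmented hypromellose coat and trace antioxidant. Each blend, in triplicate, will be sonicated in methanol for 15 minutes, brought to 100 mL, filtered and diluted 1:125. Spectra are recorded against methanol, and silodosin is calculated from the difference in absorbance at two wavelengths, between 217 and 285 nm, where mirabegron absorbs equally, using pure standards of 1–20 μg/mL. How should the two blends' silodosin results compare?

After dilution, both blends should contain 3.2 μg/mL silodosin, with either 10 or 20 μg/mL mirabegron. If their silodosin results disagreed despite good calibration and tight triplicates, the likely cause would be something that doubles with the mirabegron tablets and is absent from the pure standards.

The first candidate is excipient absorbance. Polyethylene oxide, macrogol and the cellulose ethers can partly or wholly dissolve, but they have no appreciable chromophore in this range. Pigments and most of the magnesium stearate are removed by filtration. The antioxidant does absorb, but even a rough allowance of 2 mg per flask becomes only 0.16 μg/mL. That would contribute at most a few thousandths of an absorbance unit, against a silodosin difference of roughly 0.1 for a well-chosen pair. Only its unequal absorbance at the two wavelengths counts, so the likely bias is a few percent at most.

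The second candidate is retention in swollen polymer. Polyethylene oxide is designed to gel in water, but here the tablets are powdered and sonicated in ample methanol. Silodosin comes from separate tablets and was never embedded in that matrix. A small amount of swollen residue would hold solution of about the same concentration as the bulk, so a substantial loss would require selective binding, for which there is no evident reason. Incomplete extraction of mirabegron would not affect the silodosin result, because its contribution cancels.

Finally, a slightly mismatched wavelength pair would leave a mirabegron residual that doubles in the second blend. With the pair properly established on the same instrument and absorbances in the linear range, this should also be small.

The two blends should therefore give essentially the same silodosin result, about 3.2 μg/mL in the cell or 40 mg per blend, agreeing within a few percent. Doubling the mirabegron should produce no substantial shift.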